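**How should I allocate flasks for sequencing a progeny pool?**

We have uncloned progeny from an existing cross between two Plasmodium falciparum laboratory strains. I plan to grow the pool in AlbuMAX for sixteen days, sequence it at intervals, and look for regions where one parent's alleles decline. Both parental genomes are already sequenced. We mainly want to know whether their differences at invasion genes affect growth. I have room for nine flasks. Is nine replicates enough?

I would use three flasks for AlbuMAX, three for human serum and three for an equal mixture. Your pool is a competition among many genotypes, and the supplement can change which ones lose. Selection around an invasion gene may be strong in serum yet scarcely visible in AlbuMAX. Nine AlbuMAX flasks would tell you nothing about that.

Make everything from the same RPMI 1640, HEPES, glutamine and hypoxanthine stock, adding 0.5% AlbuMAX II or 10% non-immune serum of a compatible blood group. Stick to one lot of each, and use identical red cells and routines.

With two clones, you would adapt each separately for two cycles and then mix them. Your progeny are already mixed, so split the synchronized pool, sample it immediately, and treat the first two cycles as the adjustment period. Keep those early samples, because real selection is also under way.

Start 5 mL cultures at 1% parasitemia and 5% hematocrit, change the medium every day, and keep diluting to 1%. Harvest at all eight cycles, as strongly disfavored alleles soon become too rare to count.

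At each locus, let p be the frequency of one parent's allele. Known mixtures of parental DNA will show where your sequencing measures p reliably. Within that range, regress ln[p/(1−p)] on elapsed 48-hour cycles for each flask, with and without the adjustment period. The negative slope estimates selection against that allele and whatever is linked to it. Plot a genome scan for each medium and test the cycle-by-medium interaction, allowing for multiple testing.

Regions may respond mainly in serum, mainly in AlbuMAX, or equally in both. Intermediate slopes in the mixture strengthen the case for a supplement effect. There is too little evidence to predict your loci, so repeat with different serum and erythrocyte donors, and check candidates using independent clones in both media. A flat scan speaks only for the media you used, and none of this establishes fitness in patients.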